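Nearly all the protein has coupled, so the reaction must have worked. That reading can mislead anyone attaching nanobodies, small antibody fragments, to liposomes. Generous reducing agent frees the intended attachment site, but probably opens an internal disulfide as well. The protein then gains several lipid anchors where one was wanted.

Notice the general problem: a treatment that unblocks a reaction can, in excess, remove something that the product needs.

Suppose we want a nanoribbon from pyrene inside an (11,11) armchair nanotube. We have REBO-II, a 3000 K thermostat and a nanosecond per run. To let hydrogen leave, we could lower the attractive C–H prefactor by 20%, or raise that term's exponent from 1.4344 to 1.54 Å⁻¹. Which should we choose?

Both edits unblock a reaction, as the reducing agent does, but at different doses. The first lowers the bond energy from 4.53 to about 3.2 eV, and the second to 3.8. What stands in for the disulfide? It is the edge hydrogen, which keeps a ribbon flat. Strip that away and fusion may look splendid while the carbon rolls into cages.

In an (18,0) tube, only about 3.7–4.0 eV frees enough hydrogen for fusion while leaving the edges capped. That makes the exponent change our better bet, though the armchair tube needs its own check. Begin at 1.54, keeping all hydrogen in the box so it can reattach, and scan from 1.50 to 1.57 by hundredths. Select on hexagon count, flatness and bound hydrogen together, because cages contain hexagons too.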